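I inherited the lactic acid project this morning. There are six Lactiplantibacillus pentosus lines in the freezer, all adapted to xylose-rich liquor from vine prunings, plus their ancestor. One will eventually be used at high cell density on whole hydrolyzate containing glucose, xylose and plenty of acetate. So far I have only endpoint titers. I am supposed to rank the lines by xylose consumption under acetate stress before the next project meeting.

My instinct is to raise the starters on xylose and avoid the lag. But production cells will probably take glucose first, then turn on xylose metabolism in acetate. If that is what adaptation improved, I could discard my best line. Their history in xylose liquor doesn't tell me which trait changed.

So I need two starters per strain, ancestor included, identical except for glucose versus xylose. I'll harvest at matched stages before the sugar runs out, to preserve repression. After a sugar-free wash, they go straight into dense xylose suspensions with and without acetate, at the same pH and oxygen supply.

I'll calculate q as the xylose concentration drop divided by time and mean biomass concentration. The common window must start at inoculation and close before any culture runs out. Then I'll make two rankings, calculate glucose-grown q over xylose-grown q, and check the strain × starter interaction.

The evidence for reversals is slim and comes from yeast, so these bacteria may show none. If the lists disagree, I'll take the glucose-grown leaders into real hydrolyzate and check lactate yield and volumetric rate.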